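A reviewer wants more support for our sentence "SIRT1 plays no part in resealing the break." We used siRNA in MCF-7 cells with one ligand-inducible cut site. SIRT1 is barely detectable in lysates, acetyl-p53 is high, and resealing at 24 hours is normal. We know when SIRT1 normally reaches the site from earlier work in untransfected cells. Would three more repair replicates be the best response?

Spend those cultures on a ChIP time course. More repair replicates cannot reveal whether the remaining SIRT1 still gathers at the cut, which it can do even while p53 stays acetylated.

First, establish the recruitment window in cells transfected with non-targeting siRNA. Transfection may shift it, although the evidence for that is thin, so check before reusing your old schedule.

Next, harvest both siRNA groups before ligand, at its removal, and across that window through 24 hours. Check cutting, knockdown, and resealing in the same material. Pull down SIRT1, H4K16ac, total histone, and IgG, using primers flanking one side of the cut and at a distant locus.

Calculate percent input minus IgG. Compare with uncut cells to identify recruitment, and report knockdown SIRT1 as a fraction of control wherever the control is clearly above background. Show H4K16ac per total histone beside it.

You can call SIRT1 dispensable for resealing if it stays near background and acetylation stays elevated throughout. If it appears, even late, tell the reviewer the requirement is unresolved, then try a catalytic inhibitor and confirm that local deacetylation is blocked.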